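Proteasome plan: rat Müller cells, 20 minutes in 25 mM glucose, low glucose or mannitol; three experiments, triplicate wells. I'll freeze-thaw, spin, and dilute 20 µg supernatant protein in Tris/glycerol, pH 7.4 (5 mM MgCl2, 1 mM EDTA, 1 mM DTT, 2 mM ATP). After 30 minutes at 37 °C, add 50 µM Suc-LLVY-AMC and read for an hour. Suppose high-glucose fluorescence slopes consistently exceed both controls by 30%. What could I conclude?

Let's imagine we announce proteasome activation and turn out to be wrong. Mannitol has covered osmolarity, but neither control tells us which enzyme released the AMC. Calpain also cuts Suc-LLVY-AMC, and glucose could plausibly alter calcium signalling.

Could calpain work in our tube? We add no calcium, dilute the lysate and include EDTA. Although magnesium exceeds EDTA, calcium binds it roughly a hundred times more tightly, so trace calcium should stay below what calpain needs. Lysosomal cathepsins released by freezing are also poor candidates with this substrate after half an hour at pH 7.4 and 37 °C. Meanwhile, ATP, magnesium and glycerol preserve 26S proteasomes. If other enzymes supplied roughly a tenth of the baseline, they would have to quadruple to explain our result, which is unlikely.

We could also be fooled if glucose moved proteasomes from the discarded pellet into the supernatant. But most should already be soluble, and we would need 30% more per microgram of protein, consistently and only with glucose. That is possible, but less likely than a change in activity.

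So we can conclude that 20 minutes of high glucose raises chymotrypsin-like proteasome activity in the soluble extract by about 30%, and that osmolarity doesn't account for it. An epoxomicin well would confirm the enzyme assignment, and we'd expect it to hold. The speed suggests regulation of existing proteasomes, although this peptide assay doesn't establish the mechanism or show faster degradation of ubiquitinated proteins in cells.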